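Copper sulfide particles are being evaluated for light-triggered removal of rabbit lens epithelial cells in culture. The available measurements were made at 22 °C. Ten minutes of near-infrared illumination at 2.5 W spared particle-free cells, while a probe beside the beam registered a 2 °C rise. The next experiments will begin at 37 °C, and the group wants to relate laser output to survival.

A probe reports its own surroundings. Adding its rise to 37 °C gives 39 °C and a negligible thermal dose, but survival depends on temperature at the cells.

Suppose that temperature is T = T₀ + kP, where T₀ is the starting temperature, P is power, and k is an unknown constant for this geometry and duration. If injury begins at D, the limiting power is (D − T₀)/k. Taking a ratio eliminates k:

Cool limit / warm limit = (D − 22)/(D − 37).

For D between 41 and 45 °C, tolerance falls about three- to fivefold. Thus 2.5 W should be presumed harmful, and the search must begin below a fifth of it.

This model is plausible but unproven, so test it directly. Starting at one tenth, expose particle-free cultures to 0.25, 0.5, 0.75, 1 and 1.25 W in the final warm apparatus. Normalize blank-corrected, 24-hour metabolic signals to matched unilluminated cultures, supported by counts and death staining. Before introducing particles, adopt a power below the first decrease that maintains 90% viability through three runs.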